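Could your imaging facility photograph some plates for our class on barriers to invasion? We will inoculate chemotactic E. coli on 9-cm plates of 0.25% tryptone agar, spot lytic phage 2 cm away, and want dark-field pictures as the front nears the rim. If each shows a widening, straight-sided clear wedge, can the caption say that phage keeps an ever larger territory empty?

We can take the pictures, but that caption extends a short observation indefinitely. Early trends can reverse when a process gradually changes the signal that directs it.

Here, killed cells leave attractant uneaten, and the survivors on either side steer towards it. Extending the wedge with a ruler would therefore exaggerate the territory kept empty. Given room, the flanks can rejoin, leaving a narrow infection that travels steadily with the front. A small dish ends too soon to show this.

Please also send a 24-cm plate, inoculated near a corner, with phage 2 cm ahead and mineral oil on top. We will image it for about 48 hours and measure the gap at the front. Caption the small plates as an early stage, and describe a lasting pattern only once the width levels off and the infection keeps pace with the front.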